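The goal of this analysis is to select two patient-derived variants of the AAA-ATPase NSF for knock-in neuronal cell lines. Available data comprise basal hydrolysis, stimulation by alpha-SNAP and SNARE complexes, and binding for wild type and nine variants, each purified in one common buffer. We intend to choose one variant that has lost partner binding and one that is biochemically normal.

Selection will wait until every protein has been purified from split cells both with 1 mM ADP throughout and without added nucleotide. A single condition can mimic lost binding or mask abnormal activity, even when assays contain ATP.

We will match dye-measured protein and final ADP, then score variants against wild type within each condition across independent preparations. The nonbinder must fail in both conditions, and the normal variant must pass in both. Because the supporting evidence covers just one enzyme, a pilot will first check that both conditions yield usable wild-type NSF.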